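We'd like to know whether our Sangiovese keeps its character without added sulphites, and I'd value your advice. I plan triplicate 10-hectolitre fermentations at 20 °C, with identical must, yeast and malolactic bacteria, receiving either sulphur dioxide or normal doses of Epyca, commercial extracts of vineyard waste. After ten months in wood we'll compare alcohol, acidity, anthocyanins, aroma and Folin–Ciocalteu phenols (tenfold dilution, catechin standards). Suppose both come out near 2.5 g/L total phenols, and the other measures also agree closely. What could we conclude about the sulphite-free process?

Let's imagine we declared the wines equivalent and were wrong, despite tidy triplicates and a good catechin curve. The step those checks can't see is that Folin–Ciocalteu reagent measures reducing capacity. Sulphite also contributes to the signal, so it could inflate the conventional wine's reading and conceal a difference. Tenfold dilution doesn't remove that concern, because it dilutes the phenols equally.

How large is the effect? After ten months in wood, we might have roughly 50 to 100 mg/L of total sulphur dioxide, much of it bound. That plausibly adds tens of milligrams per litre of apparent phenols against 2,500, or a few percent at most. Hiding even a ten percent difference would take 250 mg/L. The interference can matter in a phenol-poor white wine, but it is minor in this red.

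On the other side, could phenols from Epyca disguise oxidative losses? They do count in the assay, but normal additive doses should be small beside the grapes' own contribution. Oxidation serious enough to change the wine's character should also disturb the anthocyanins and aroma, and we are supposing that those agree.

We could therefore conclude that the Epyca process, without added sulphites, produced Sangiovese closely comparable to the conventional wine in phenolic content, basic composition and measured aroma after ten months in wood. That is good evidence that it keeps its character under these cellar conditions. The conclusion applies to the process as a whole, and longer bottle ageing would need its own follow-up.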